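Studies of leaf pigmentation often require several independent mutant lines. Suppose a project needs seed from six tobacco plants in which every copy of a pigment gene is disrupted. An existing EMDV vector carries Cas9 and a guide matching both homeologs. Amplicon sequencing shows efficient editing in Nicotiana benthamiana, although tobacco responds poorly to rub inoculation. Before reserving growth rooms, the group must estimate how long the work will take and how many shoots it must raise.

The estimate depends chiefly on two choices. First, deliver the vector through a graft with tobacco as the rootstock. A tobacco scion seems the natural sink for virus moving in the phloem, yet it gives only about a third as much editing. Second, expect the edited share of regenerants to be about half the leaf editing frequency, apparently because regeneration favors uninfected cells.

Work under insect-proof containment.

1. Match the stems of plants six to eight weeks old. Decapitate the tobacco, retaining several leaves and their buds, and split the stem about 1 cm deep.
2. Insert a wedge-cut N. benthamiana shoot and wrap the union.
3. Heal for seven days at 27°C and 80% humidity in continuous light, then grow at 25°C with 16-hour days.
4. Rub fresh sap from vector-infected N. benthamiana onto two scion leaves and rinse.
5. Allow about two weeks for scion symptoms and two more for tobacco symptoms. A week later, collect young, symptomatic leaves from the tobacco side shoots.
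6. Sequence each homeolog, divide indel reads by total reads, and choose the most edited leaves.
7. Culture sterilized discs without selection on Murashige and Skoog medium with 1 mg/L benzylaminopurine for four to six weeks. Root shoots without hormone for about three weeks.
8. Genotype every gene copy and test for virus by RT-PCR. Keep infected mutants, since their seed can be virus-free. After selfing, confirm virus loss and inheritance, because chimeric edits may not transmit.

Reserve about three to four months from grafting to rooted plants, plus time for seed. Complete knockouts are only a subset of edited plants, so budget about one in seven regenerants from well-edited leaves. Six knockouts then require 6 × 7 = 42 shoots on average, and about 65 provides a margin. These proportions rest on limited evidence, so revise them after genotyping your first batch.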